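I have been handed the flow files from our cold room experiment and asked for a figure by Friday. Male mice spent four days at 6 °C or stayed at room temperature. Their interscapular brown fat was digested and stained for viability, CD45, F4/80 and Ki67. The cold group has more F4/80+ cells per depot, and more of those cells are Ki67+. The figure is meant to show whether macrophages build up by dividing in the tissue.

F4/80 is my only macrophage marker, and in cold brown fat it also stains an expanding population of monocyte-derived dendritic cells. Single-cell transcripts place proliferation mainly in dendritic cells, so my extra macrophages and my extra Ki67 may belong to different populations. I will label both plots "F4/80+ myeloid cells" and name dendritic cells as likely contributors. That attribution lacks flow confirmation, so next time I will identify macrophages by CD64 with MerTK and dendritic cells among the remainder by CD11c with MHCII. I can claim macrophage division only if labelling rises with dendritic cells excluded.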